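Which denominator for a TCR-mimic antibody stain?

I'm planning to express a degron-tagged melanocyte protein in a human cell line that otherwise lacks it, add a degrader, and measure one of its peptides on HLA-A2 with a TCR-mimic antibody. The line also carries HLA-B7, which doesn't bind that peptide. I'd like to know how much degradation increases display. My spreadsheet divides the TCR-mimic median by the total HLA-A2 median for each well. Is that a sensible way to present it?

Best answer: Drop the denominator and give HLA-A2 its own graph. Destroying a single antigen can increase the surface total of the allotype presenting it. That is established only for H-2Kb with a model antigen in mouse BMC-2 macrophages, but it costs little to allow for in your line. If A2 goes up, your ratio understates the induction by that same factor, and treating A2 as a negative control could make a specific response look like general upregulation.

Give degrader and vehicle to your tagged line, the parental line and a line expressing the protein without the degron. Sample early as well as late, because the mouse epitope signal peaks at about two hours. Stain separate aliquots for the complex, A2 and B7. A pan-class I antibody can't replace the B7 stain, since it also sees A2.

Subtract the parental TCR-mimic fluorescence and report 100 × (1 − vehicle/degrader) as the degrader-dependent percentage. If display increases while B7, parental totals, and the untagged protein's level and presentation stay put, report a specific increase, whichever way A2 behaves.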